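A glance at stained cells suggests that the IL-10 receptor hardly ever enters compartments marked by the autophagy protein LC3. Slow trafficking and degradation with bafilomycin, however, and considerable overlap appears. Each encounter is probably just short. Heavy traffic can leave little to see when nothing lingers.

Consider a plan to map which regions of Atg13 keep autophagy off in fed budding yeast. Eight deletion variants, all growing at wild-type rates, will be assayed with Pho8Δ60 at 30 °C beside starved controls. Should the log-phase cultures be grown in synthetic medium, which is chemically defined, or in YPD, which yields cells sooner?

This choice affects how long the evidence persists, and shorter persistence means less signal from the same input. Activated enzyme is the counterpart of the receptor, and doubling time sets its effective stay. Faster growth in YPD could therefore make an important region seem dispensable. Since the loss probably comes from dilution, the step to block here is division.

Choose synthetic medium, but expect slower growth alone to reveal only a slight increase. Dividing mutants can look inactive even when growth is matched and starvation gives a strong response. Before scoring any deletion as negative, treat it and wild type with 200 mM hydroxyurea, which arrests cells without inhibiting the autophagy repressor TORC1. Measure activity per unit protein at zero, four and eight hours, and build the map from variants that rise while treated wild type does not.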